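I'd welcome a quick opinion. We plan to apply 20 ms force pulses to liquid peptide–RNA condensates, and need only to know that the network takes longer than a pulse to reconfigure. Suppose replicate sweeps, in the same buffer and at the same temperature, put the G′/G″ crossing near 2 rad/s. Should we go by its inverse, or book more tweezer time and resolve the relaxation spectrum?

The shortcut builds in a one-mode description, and estimates inherit the faults of such simplifications. Modelling a continuous culture as discrete generations, for instance, inflates how often a strongly beneficial variant seems to arise.

In condensates, a neglected fast mode with more than about a quarter of the slow mode's viscosity can make the crossover time many times too short. That may well happen in yours, and quoting the actual network time would call for a two-mode fit.

However, you are asking only about a minimum. Your crossing would give 500 ms, already 25 pulse lengths, and correcting it could only widen the margin. Go by the crossover and run the pulses.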